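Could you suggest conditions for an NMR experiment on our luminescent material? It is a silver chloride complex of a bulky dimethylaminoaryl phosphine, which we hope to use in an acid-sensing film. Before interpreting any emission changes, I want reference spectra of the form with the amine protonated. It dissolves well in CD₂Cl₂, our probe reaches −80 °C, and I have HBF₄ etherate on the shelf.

Use one equivalent of HCl, added at dry ice temperature. Its coordinating anion helps you: chloride appears to form a zwitterionic dichloroargentate that stays attached to phosphorus. Triflic acid can give AgCl and phosphonium despite cooling, and your HBF₄ probably would too, though that is untested.

Find the N–H at −70 °C. Should the proton-decoupled ³¹P resonance look shapeless, try −60 °C, then −50 °C, where a broad doublet would show retained silver. Go no higher, as decomposition may follow. These temperatures rest on a single ligand, so watch your own sample for growing P–H signals.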